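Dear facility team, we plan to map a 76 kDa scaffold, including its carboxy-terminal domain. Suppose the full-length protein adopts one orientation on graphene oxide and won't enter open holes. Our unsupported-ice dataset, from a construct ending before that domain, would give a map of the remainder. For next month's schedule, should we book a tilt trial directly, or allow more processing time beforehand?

A short map alongside a complete but poorly oriented one does make us pause, because averaging displays the usual particle and can bury the exceptions. With full-length protein in unsupported ice, those exceptions can be intact molecules offering the missing views, and we would look for them by further 2D classification before tilting.

But there must be intact molecules in the sample to begin with. Your unsupported dataset comes from a construct that doesn't encode the domain, so no particle in it can show that domain from any angle. Book the trial directly. We suggest a small set at 30–35° on the full-length grids. Tilting costs signal and results vary, so we'll schedule a longer run once you see new views with secondary structure and a better map.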